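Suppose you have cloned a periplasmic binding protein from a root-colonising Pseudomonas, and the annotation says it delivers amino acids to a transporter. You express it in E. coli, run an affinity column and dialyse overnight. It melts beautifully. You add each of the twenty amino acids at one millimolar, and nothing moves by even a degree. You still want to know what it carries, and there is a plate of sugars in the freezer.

Leave the sugars where they are. Your protein was made in a cell full of amino acids, and it may still be holding one. Give it about four changes of dialysis buffer, stir hard, and run those same twenty compounds again. A true ligand can go from no shift to roughly ten degrees.

Some of you will object that excess ligand ought to raise the melting point anyway. Equilibrium theory does say so. Yet binding can appear after stripping, so please don't argue yourselves out of the experiment.

Why wasn't overnight enough? Empty protein recaptures whatever its neighbours release. The fraction free to leave is roughly KD divided by the sum of KD and the empty protein concentration. With tight binding, removal can easily be a hundred times slower.

Still nothing? Unfold in six molar guanidine hydrochloride, refold through two dialyses, filter, check for a cooperative melt and rescreen. Only then try sugars. We don't know how often carryover is responsible, and mass spectrometry can check your own sample. Confirm any hit by calorimetry.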